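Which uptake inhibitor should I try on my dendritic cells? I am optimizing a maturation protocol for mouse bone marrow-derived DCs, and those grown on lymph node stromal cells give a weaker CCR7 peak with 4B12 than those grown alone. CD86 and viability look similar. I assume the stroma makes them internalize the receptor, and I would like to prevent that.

Hold off on inhibitors. Stromal CCL19 can occupy CCR7 and obstruct 4B12, making receptor that is still on the surface look absent. Divide chilled cells from both cultures between a mock wash and 15–60 seconds in ice-cold 0.2 M acetic acid, 0.5 M NaCl. Neutralize at once with excess cold buffered medium, wash twice, and stain everything alike. If cocultured DCs brighten to match acid-washed DCs grown alone, occupancy is the likely answer. Labs disagree about this effect, so verify that CCL19 added on ice dims your DCs and that acid reverses it harmlessly.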